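An error bar covers only what was allowed to vary, so repeats of one method can understate uncertainty.

Repeated simulations of a ring-shaped peptide can settle on the same wrong shape. Every run faces the same barrier, because escape requires neighbouring bonds to rotate together. A hotter simulation or a different protocol reveals what repetition conceals.

Likewise, MRI offers two estimates of nerve fibre radius, from the signal's average over directions and from its variance. Each repeats well, yet they can differ systematically, possibly because the model omits supporting cells. In both cases, it takes a second method to see the trouble.

**Exercise**

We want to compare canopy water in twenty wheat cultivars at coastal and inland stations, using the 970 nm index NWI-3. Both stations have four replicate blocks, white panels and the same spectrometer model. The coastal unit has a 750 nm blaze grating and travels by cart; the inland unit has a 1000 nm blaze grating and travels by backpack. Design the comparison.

**Solution**

Replication here varies the plots but never the apparatus, so any bias of the apparatus escapes the standard error. Each grating corresponds to one simulation protocol or radius formula. An instrumental gap, of unknown sign, could create or conceal a station difference.

Different optics can offset NWI-3 despite white referencing. Put the units on one scale by reading the same plots simultaneously, from wettest to driest, with matched height, field of view, panel and smoothing. Plot coastal minus inland values against pair means. If the plot is flat, add the mean difference to the inland data; otherwise fit a Deming regression. Verify on held-out plots, and interpret only station differences exceeding the combined sampling and calibration uncertainty.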